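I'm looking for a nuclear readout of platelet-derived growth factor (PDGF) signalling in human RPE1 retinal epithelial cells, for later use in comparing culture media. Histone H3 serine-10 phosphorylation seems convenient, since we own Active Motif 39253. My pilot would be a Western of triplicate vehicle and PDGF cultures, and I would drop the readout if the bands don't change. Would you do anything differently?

I would add Millipore 05-1354, or you might discard a useful readout. It recognizes H3K9me2S10ph, in which phosphoserine 10 adjoins dimethylated lysine 9. PDGF raises this form in RPE1 cells, and your antibody cannot bind it.

The dual mark carries the detectable response in starved IMR90 fibroblasts after 30 minutes of EGF, but whether it predominates in RPE1 is unsettled. Experience with induced H3S10ph also differs by lab, so let your pilot test both forms. Keep 39253 for S10ph alone, which the Millipore antibody won't detect.

Start by checking both reagents on nitrocellulose dotted with 0.5 and 1 µg of unmodified, K9me2, S10ph and K9me2S10ph H3 peptides. Confirm that treated and control cultures share a cell cycle profile, since mitotic cells can swamp the measurement. Then blot all six lysates with each antibody, normalizing to a loading control and to that antibody's vehicle mean.

Should only the dual mark respond, adopt it as your readout for the media comparison and run the conventional blot beside it.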